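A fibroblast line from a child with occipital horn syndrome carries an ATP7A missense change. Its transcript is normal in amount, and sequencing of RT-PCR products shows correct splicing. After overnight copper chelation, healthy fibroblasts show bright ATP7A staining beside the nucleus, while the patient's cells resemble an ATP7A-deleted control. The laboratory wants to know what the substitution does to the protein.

Start with what a pixel records. Its brightness is background plus a term proportional to the local amount of protein. If a cell holds an amount P, and a fraction f of it occupies an image area A, then the signal above background there is proportional to fP/A.

The trans-Golgi network has a small A, which makes scarce endogenous ATP7A visible. Spread the same protein over twenty times the area and its signal falls twentyfold, which can bury it in background. Healthy cells fade after copper loading for this reason.

A blank image can therefore mean either small P or large A. Reading it as degradation assumes that the distribution has not changed. With normal RNA, dispersal is the better first guess, although that preference rests on few lines.

To separate the two, measure P independently of A. Run equal amounts of whole-cell lysate from patient, healthy and deleted cells on one Western blot. A normal band means the protein is present but fails to concentrate in the Golgi. A reduced band suggests instability, and more protein after growth at 30 °C than at 37 °C would support misfolding. Locating dispersed protein requires fractionation or surface labelling.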